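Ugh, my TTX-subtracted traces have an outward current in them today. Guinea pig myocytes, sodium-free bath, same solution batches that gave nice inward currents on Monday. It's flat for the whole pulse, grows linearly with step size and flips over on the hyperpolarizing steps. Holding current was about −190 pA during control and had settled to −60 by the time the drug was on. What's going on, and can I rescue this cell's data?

Your leak changed between the two recordings, most likely because the seal tightened. A flat, linear difference that flips with step polarity is ohmic, and the 130 pA fall in holding current fits. Subtracting the tighter TTX record from the leakier control leaves an apparent outward current on depolarization, so there's no reason to remake your solutions.

You can probably rescue the cell. Go back to the raw sweeps and zero each to its prepulse baseline. Estimate leak conductance separately for control and TTX from the steady current during small hyperpolarizing steps, scale it to each test step and subtract it. Then take control minus TTX again. If the leak drifted during control, correct each run before averaging, or use only the last stable runs.

I'd keep the result if the hyperpolarizing steps now cancel and the inward transient has Monday's time course and voltage dependence. Compare the capacitive transients too, since leak correction won't fix a change in access. Exclude the cell if series resistance moved by more than about 20%, or if the peak depends much on which control run you choose.

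For the next cell, wait until holding current has been steady for two minutes before recording control. Add a 10 mV hyperpolarizing step to every sweep, so each carries its own leak measurement.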